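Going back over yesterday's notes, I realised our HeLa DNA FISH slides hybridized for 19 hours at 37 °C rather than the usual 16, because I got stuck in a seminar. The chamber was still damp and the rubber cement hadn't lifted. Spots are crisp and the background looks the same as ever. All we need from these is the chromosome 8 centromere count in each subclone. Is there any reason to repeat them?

There is no reason to repeat them. Nineteen hours at 37 °C is well within the normal range for an overnight hybridization. The main risk of running longer is drying, which your damp chamber, intact seal and unchanged background rule out.

Note the actual time and score as usual. HeLa is aneuploid and counts can vary within a subclone, so record the distribution as well as the modal count, using about 100 to 200 intact, non-overlapping nuclei for each.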